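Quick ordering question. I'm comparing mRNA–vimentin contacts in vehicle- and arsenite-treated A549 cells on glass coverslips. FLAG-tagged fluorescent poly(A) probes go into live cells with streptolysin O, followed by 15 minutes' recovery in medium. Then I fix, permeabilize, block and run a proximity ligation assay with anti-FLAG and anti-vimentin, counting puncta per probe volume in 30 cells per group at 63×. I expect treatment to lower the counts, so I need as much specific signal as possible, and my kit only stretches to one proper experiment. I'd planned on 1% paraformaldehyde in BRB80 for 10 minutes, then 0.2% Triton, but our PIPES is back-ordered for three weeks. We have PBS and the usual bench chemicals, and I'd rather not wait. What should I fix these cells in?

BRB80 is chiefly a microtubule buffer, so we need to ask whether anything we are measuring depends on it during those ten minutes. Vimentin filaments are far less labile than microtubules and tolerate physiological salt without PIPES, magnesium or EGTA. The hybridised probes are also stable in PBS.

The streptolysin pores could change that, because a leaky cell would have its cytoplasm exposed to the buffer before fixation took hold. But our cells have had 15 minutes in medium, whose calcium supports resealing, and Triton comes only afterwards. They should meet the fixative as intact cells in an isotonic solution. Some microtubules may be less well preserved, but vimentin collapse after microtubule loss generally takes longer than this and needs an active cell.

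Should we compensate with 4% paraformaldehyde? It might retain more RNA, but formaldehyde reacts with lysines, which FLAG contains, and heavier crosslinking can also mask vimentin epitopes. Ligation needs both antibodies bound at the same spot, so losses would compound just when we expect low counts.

The same argument runs in the other direction, towards using no crosslinker at all. A modest loss at each epitope might pass unnoticed in a bright filament image yet matter in an assay needing both, so good immunofluorescence would not clear even 1% paraformaldehyde. Cold methanol is the obvious alternative, although its precipitation might fail to hold the RNA.

We cannot calculate how that trade comes out. What limited experimental evidence shows is that probes hybridised before fixation survive methanol and acetone without detectable loss, and that vimentin contacts give more puncta per probe volume than after 1% paraformaldehyde, in PBS or BRB80 alike. Whether masking is the cause remains untested, and the finding should not be stretched to other proteins. For vimentin, it is enough to decide our one experiment.

We therefore take both groups from recovery into methanol at −20 °C for 10 minutes, then acetone at −20 °C for 2 minutes, handling the coverslips in glass. After three PBS washes we block as planned, with no Triton step. Before opening the kit, we image spare coverslips from both groups to confirm that the probe stays, and we reserve one reaction for untagged probes so that background cannot pass for contacts.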